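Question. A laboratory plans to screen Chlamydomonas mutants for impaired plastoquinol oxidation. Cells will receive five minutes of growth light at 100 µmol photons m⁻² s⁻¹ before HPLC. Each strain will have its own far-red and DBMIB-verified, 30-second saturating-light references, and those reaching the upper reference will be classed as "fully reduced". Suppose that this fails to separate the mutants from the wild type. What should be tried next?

Model answer. Borrowing a wild-type calibration for dissimilar mutants would be an obvious fault, but each strain has its own.

The classification, though, treats the outcome of a short exposure as the most that a long one could achieve. Where only part of a stock responds at once, and the remainder can gradually mix with it, the response may continue well beyond that mark. Grouping everything past the mark then erases real differences.

Here the stock is cellular plastoquinone, of which the reference reduces about half. Five minutes of growth light can reduce about two-thirds without any defect, probably through exchange with storage pools. The wild type could therefore be classed as fully reduced along with the mutants, and the mutations wrongly judged to have no effect. Whether a given mutant goes further still must be measured.

The next step is to reanalyze the chromatograms without treating the reference as a limit, since DBMIB vouches only for the rapidly accessible pool. For every strain, first report F, the plastoquinol signal of the untreated extract divided by that of an aliquot reduced with 5 mM NaBH₄. Compare F at equal illumination times, with both references shown. Replace the category "fully reduced" with the continuous index 100 × (F − F_ox)/(F_red − F_ox). Carry the reference errors through, because the denominator is only about 0.3, and let values above 100% stand.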